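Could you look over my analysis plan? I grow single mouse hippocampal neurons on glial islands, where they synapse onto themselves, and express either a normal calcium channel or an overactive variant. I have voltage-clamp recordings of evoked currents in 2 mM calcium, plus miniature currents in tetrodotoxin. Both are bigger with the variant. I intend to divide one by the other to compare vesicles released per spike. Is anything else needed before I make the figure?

A quick division could undercount release in the variant and wrongly credit it with bigger quanta. Overactive terminals may discharge several vesicles in one mini, and neither tetrodotoxin nor calcium removal guarantees otherwise. That interpretation rests on indirect evidence from fly muscle, so test it in your neurons.

Record the mean evoked current, then lower calcium without tetrodotoxin until roughly 80% of spikes produce no synaptic response. Find this level independently for each construct, because a concentration that suits controls may leave the variant releasing several vesicles. Verify that each stimulus triggers a spike, and gather about 100 responses at the normal synaptic delay. Around nine in ten should be single vesicles.

Plot their amplitudes and take the center of the first peak beyond the failures as q. Divide the 2 mM current by q. Good voltage clamp makes a voltage summation correction unnecessary.

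Finally, reduce calcium again. Failures should rise while the peak holds still. Dendritic filtering may blur it, in which case report q as uncertain. If it matches your minis, your original plan is adequate.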